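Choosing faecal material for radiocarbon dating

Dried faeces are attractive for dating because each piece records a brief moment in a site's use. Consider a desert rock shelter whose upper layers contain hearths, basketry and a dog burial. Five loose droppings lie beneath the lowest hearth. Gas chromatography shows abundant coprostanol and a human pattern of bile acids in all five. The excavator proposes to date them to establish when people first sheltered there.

A date counts as direct evidence of a person only if a person left the dropping. Faeces with convincingly human lipids can be rich in dog DNA, so test all five, whatever their appearance.

Extract DNA from about 0.25 g of each interior and shotgun sequence roughly 2–4 million reads. Remove duplicates, retain reads of at least 24 bases, and assign them by lowest common ancestor against a broad database that includes dog, human and livestock. Report the dog count D, the human count H and D/(D+H). There is no validated cutoff, so compare with blanks, adjacent sediment and securely attributed specimens. Authenticate each host by its short fragments and terminal C-to-T damage, and consider eaten dog meat or later contamination.

Attribute a dropping when lipids and authenticated DNA agree. Where dog DNA dominates, report the conflict and label the piece possibly canine. It can still be dated, but not as human faeces. Without usable DNA, its producer remains unconfirmed. Too little evidence exists to say how often lipids mislead.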